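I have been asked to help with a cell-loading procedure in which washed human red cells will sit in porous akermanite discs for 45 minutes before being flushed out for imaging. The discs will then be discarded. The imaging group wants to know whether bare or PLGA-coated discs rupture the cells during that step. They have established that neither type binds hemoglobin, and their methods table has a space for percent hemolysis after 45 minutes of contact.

Akermanite makes me think about timing, since it can spare red cells for an hour and lyse many of them by the next day. That matters when someone uses a short incubation to vouch for prolonged contact, or to declare coatings equivalent in general. Here the contact ends at 45 minutes, and the table says so. The ordinary short assay answers their question.

I will put each disc type in triplicate tubes with red cells in sterile isotonic buffer, matching the mass, volume and cell concentration of their procedure. Untreated cells, water-lysed cells and cell-free disc blanks will sit beside them for the same 45 minutes at 37 °C.

After pelleting the cells and spinning the supernatant once more, I will read 541 nm minus 700 nm and subtract the appropriate blank. Hemolysis is 100 × (sample − untreated)/(water-lysed − untreated). The usual limits apply, with up to 2% counting as non-hemolytic and more than 5% as hemolytic.

I will run that single incubation and enter each value as hemolysis after 45 minutes of contact.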